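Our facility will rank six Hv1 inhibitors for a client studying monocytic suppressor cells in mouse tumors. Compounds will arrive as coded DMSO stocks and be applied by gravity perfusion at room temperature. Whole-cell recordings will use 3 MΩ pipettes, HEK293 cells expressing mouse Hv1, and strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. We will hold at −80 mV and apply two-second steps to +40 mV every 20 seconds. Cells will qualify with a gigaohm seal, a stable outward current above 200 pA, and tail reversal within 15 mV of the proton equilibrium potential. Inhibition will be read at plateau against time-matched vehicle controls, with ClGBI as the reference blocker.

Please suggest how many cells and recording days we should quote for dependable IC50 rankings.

The cell count depends on whether a smaller current really means channel block. Your proton equilibrium potential is about −70 mV, so the step gives ample driving force. NMDG and methanesulfonate leave little else to carry current, and time-matched vehicle controls cover DMSO and rundown. Two-second pulses can deplete internal protons, but strong buffering, the recovery interval and your stability criterion should contain that in moderately expressing cells.

The compounds themselves are less well controlled. Many Hv1 inhibitors are lipophilic weak bases, which can enter in neutral form and take up protons in a cell held at pH 6.2. The bath supplies them continuously, while fresh buffer arrives only through the pipette tip. A rise of just 0.2 pH units would remove about 12 mV of driving force and shift activation roughly 8 mV positive, giving a smooth, reversible, dose-dependent loss of current without any binding. Vehicle would not reveal this, nor would a reversal measured only at qualification. With coded stocks I cannot say whether it will happen. Strong buffering makes it unlikely at submicromolar doses, but at tens of micromolar it could reorder the ranking, and more cells would not help.

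I would quote six completed cells per compound, each with a cumulative series of four or five concentrations, plus six each for ClGBI and vehicle, making 48. Assuming four completed cells a day, allow 12 recording days and three more for range finding and repeats, and tell the client that IC50s within about twofold may be ties. Add one measurement by repeating the tail reversal at plateau near each compound's IC50, while enough current remains to read it. If it shifts more than about 5 mV positive beyond vehicle drift, report that potency as apparent and pH-confounded, and leave it out of the firm ranking.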